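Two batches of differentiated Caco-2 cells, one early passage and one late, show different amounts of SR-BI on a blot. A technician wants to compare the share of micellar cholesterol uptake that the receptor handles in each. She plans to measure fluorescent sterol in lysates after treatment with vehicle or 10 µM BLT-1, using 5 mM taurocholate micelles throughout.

Most people would reach for 22-NBD-cholesterol and add wells until a difference emerged. To see why that fails, let f be the fraction of a probe entering through SR-BI and e the inhibitor's efficacy. If other routes are unaffected, the treated-to-vehicle ratio is Q = (1 − f) + f(1 − e), giving f = (1 − Q)/e.

This fraction belongs to the probe. NBD should give Q near 1, implying almost no receptor share. Under identical conditions, 21-methylpyrenyl-cholesterol should give Q below 0.4, implying over 60%. More wells merely narrow the uncertainty around Q.

Test both probes at 5 µM in each batch. Look for a strong increase in three-hour uptake between 2 and 5 mM taurocholate, pilot BLT-1, and size the comparison from the responsive tracer's effect and variance.

Confirm these values yourself, as experience differs among labs. Nor does Q near 1 establish passive entry, because NBD uptake can decrease with high-dose ezetimibe in Caco-2 cells or SR-BI loss in mouse macrophages. Using it as a passive baseline requires carrier, ezetimibe and SR-BI or NPC1L1 knockdown checks.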